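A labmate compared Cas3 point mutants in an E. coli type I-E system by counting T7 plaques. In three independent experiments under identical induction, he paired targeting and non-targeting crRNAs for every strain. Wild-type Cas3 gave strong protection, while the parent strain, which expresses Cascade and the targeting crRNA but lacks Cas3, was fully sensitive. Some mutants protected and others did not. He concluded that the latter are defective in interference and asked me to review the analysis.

Compare the mutants with the parent strain first, because it shows what the assay reports when Cas3 contributes nothing. Here that strain is fully sensitive, and adding wild-type Cas3 protects it. The plaque reduction therefore depends on Cas3, and his interpretation is sound.

Such counts become misleading when target binding is enough to stop infection, as it can be for type I-F1 Cascade acting on M13. Inactive nucleases then appear as protective as active ones. His parent strain rules that out for this phage, spacer and induction level, so he has no need to switch assays.

He should finish in the ordinary way. For each variant and experiment, he divides the titre on targeting cells by the titre on non-targeting cells. He then displays these efficiencies of plating on a logarithmic axis beside wild type and the parent, showing every replicate. Plates without plaques should be reported as below the detection limit.

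Mutants that reproducibly allow more plaques than wild type can be described as impaired in interference under these conditions, just as he proposes.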